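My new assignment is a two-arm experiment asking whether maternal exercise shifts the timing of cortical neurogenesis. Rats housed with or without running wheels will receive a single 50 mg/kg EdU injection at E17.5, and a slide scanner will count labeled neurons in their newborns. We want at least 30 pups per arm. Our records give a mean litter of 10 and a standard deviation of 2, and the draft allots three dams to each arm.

Accepting three dams per arm would count pups that may never be born. Both arms get EdU, and one exposure beyond roughly 25 mg/kg can thin a rat litter by term. Injecting as late as E17.5 is no guarantee against that.

My main correction is therefore to halve the dose. In the range of 10 to 25 mg/kg, I expect distinct labeling with little effect on births. If the scanner misses nuclei, I will improve staining and exposure first.

Only then will I set the numbers. For about 95% assurance, I need n × L × r − 1.645 × s × √n ≥ 30, with n dams, usual mean L, retained fraction r and standard deviation s. Assuming r is one, four dams per arm give about 33 pups. That covers tissue supply, although statistical power may demand more because the dam is my experimental unit.

Evidence for the cutoff is thin, so I will begin with a small block from both arms. If births lag behind our records and labeling is bright, I will shift both toward 10 mg/kg.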